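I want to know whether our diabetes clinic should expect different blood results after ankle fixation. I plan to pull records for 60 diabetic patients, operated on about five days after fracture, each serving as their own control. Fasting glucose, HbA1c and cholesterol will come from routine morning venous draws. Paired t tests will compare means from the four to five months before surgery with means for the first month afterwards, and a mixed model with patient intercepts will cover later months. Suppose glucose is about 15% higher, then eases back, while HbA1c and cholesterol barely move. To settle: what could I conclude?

My first worry is that glucose was already climbing, so that averaging four to five months hides a trend. To give a 15% difference, that drift would have to be steep, shared across patients and then reverse after surgery. Fractures are largely unscheduled, and months of worsening control should raise HbA1c. With HbA1c flat and glucose easing back, drift looks unlikely, and plotting the preoperative values by date would show it. I would keep the five days after fracture out of the baseline, since they already reflect injury.

Next I think about the tube and its journey. Blood cells consume glucose at roughly 5 to 7% an hour in unseparated blood, and fluoride takes time to stop them. If clinic samples waited while ward samples went straight to the laboratory, glucose alone would appear to rise. That would need a consistent extra delay of two hours or more, which is unlikely to explain the whole effect with routine morning draws in one service. I would still check tube types and exclude draws taken during dextrose infusions.

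Does the flat HbA1c contradict the glucose? From a baseline of 8 mmol/L, 15% is 1.2 mmol/L, worth roughly 0.7 HbA1c percentage points if sustained all day for months. A brief rise, sampled within the first month, might give only 0.1 to 0.3 points. Ankle fixation also usually loses too little blood to distort HbA1c much, so the two results fit.

I would conclude that the clinic should expect a temporary rise in fasting glucose of about 15% on average in the month after a surgically fixed ankle fracture, with little change in HbA1c or cholesterol. That describes the whole episode of injury, surgery, inactivity and medication changes, and cannot isolate the operation's share. For planning care it is enough, and I would monitor those weeks with glucose measurements, since HbA1c will largely miss the rise.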